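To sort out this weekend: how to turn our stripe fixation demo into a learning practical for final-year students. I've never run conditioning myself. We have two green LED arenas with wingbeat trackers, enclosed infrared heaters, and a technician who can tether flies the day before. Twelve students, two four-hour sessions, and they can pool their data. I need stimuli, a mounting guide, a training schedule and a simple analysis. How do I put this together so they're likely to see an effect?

I'll use heat-conditioned pattern avoidance, with two upright and two inverted Ts alternating at 90° intervals, each about 40° tall and wide. These work in green alone, and I can keep our stripe fixation gain. If the background is black, I'll start with them centered 10° to 20° above eye level, since lower patterns can give heat avoidance with little memory. That height is only a guess for Ts on LEDs, so I'll check it by heat-off scores in the pilot.

I'll ask the technician for thirty flies per session, two to four days old. They should be cold-anesthetized, glued to the pin at the front of the thorax with the head fixed and wings clear, and kept humid overnight with sugar. Students will center each fly over the tracker with its head level, balance the wing signals, aim the heater and reject any that can't fixate a stripe.

The schedule will be two-minute blocks: one pretest, two training, one test, two training and one final test. During training, heat comes on in the quadrants centered on one T orientation, swapped between flies. At 25 minutes per fly, both sessions should yield about 25 usable runs.

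Students will calculate safe minus punished time over total time, then compare pretest and final test with a paired t-test on the pooled flies. A gain of 0.2 to 0.3 would be good.

Most importantly, I'll pilot a dozen flies first, finding the lowest heat that gives prompt escape without stopping flight. If the Ts disappoint, I'll try high versus low horizontal bars on black, averaging 10° above eye level, and avoidance during training gives the class a dependable fallback result.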